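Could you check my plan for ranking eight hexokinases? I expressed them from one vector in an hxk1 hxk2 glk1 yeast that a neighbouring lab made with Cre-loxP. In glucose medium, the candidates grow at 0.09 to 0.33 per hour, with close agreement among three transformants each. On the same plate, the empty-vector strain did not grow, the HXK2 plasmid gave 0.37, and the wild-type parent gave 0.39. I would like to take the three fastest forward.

Go ahead and rank them by growth rate in this strain.

Such a ranking misleads when a deletion host has a second defect that limits growth, as can happen after repeated Cre-loxP marker recycling. The native gene then leaves the host far slower than wild type, and good and mediocre enzymes bunch together at that low rate. Your HXK2 plasmid restores 0.37/0.39, or about 95%, of the parental rate, and your candidates spread widely below it. The host can grow fast and tell enzymes apart, so there is no reason to rebuild it.

For each transformant, take the slope of ln(OD) against time during exponential growth. Average the three slopes for each gene, report their spread, and sort by the mean. If the third and fourth genes are within replicate error, treat them as tied. Then measure whichever products and by-products matter to you in the leading strains before making a final choice. The order applies to this vector, and it may shift if you later change the copy number.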